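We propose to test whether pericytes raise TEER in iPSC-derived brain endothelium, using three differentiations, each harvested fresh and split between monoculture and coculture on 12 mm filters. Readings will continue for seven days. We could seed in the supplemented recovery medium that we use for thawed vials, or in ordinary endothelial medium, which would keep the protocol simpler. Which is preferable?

**Review.** Batch variation is the obvious concern, but every differentiation supplies both arms. I am more interested in the harvest just before measurement, because cells react to being dislodged, and the reaction is easily taken for their nature. The BeHAPe recording line, for example, develops membrane blisters from routine resuspension, which makes electrodes hard to seal.

Your vulnerable measurement is the monoculture resistance. In ordinary medium it can reach only half its proper value, despite confluence. Pericytes are known to make up that deficit, so you could report a doubling where healthy cells would gain almost nothing.

Choose the recovery medium, provided it is endothelial medium with 10 µM Y-27632. This ROCK inhibitor helps fresh cells attach and spread as well as thawed ones. Seed both arms from one pool containing it, change both compartments to inhibitor-free medium at 24 hours, and then begin coculture.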